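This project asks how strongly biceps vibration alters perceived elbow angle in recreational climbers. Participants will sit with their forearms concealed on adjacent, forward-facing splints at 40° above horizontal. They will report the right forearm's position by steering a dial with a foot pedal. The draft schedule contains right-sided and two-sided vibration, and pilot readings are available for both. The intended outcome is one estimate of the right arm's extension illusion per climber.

The two trial types will not be pooled. Although only the right arm is judged, adding left vibration should shrink its illusion by roughly 2–3° while the splints are parallel, probably because aligned limbs are sensed partly relative to each other. We will therefore repeat both types with the left splint swung 90° outward at unchanged elevation, where little reduction is expected.

Each of the four conditions will have at least three randomised repeats, with a standard contraction of both arms beforehand and verified baseline recovery afterwards. We will calculate two quantities for each climber:

Illusion = baseline angle − angle reported during vibration.

Reduction in each posture = mean right-only illusion − mean two-sided illusion.

The posture-by-vibration interaction in a repeated-measures ANOVA will test whether the reduction is greater with parallel splints. Recruitment will be sized for a 2° effect, using the variability of these paired differences in an extended pilot. The outward, right-only condition will supply each climber's main estimate.

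Participants will also judge the vibrated left arm in both postures. Similar illusions would argue against rotation merely weakening the stimulus. The expected sizes are provisional, since their evidence base is narrow.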